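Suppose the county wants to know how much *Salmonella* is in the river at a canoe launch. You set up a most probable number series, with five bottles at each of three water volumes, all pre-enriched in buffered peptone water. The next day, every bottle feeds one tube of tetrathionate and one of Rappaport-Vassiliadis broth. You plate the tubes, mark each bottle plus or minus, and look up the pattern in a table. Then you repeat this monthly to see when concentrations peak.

Now, what does that table assume about a minus? It assumes the bottle received no culturable *Salmonella*. Yet all you know is that two selective broths produced none. Both can fail with the organism alive in the bottle, perhaps because the river has left the cells too stressed for them. Every false minus pulls your estimate down, and since broth recovery can slump for months, your peak could shift too. A healthy control strain won't warn you.

So give each bottle a way around the broths. On the day you subculture, at BSL-2, streak the pre-enrichment itself onto XLT-4. Incubate at 37°C, look at 24 and 48 hours, and confirm purified suspects by PCR or agglutination. A bottle earns a plus from any route, and a minus only when the direct plate and both broths are negative. Then open the table.

Support for this is narrow and comes from swabs, and competitors may crowd plates streaked from plain peptone water. Calculate each month's estimate with and without the direct plates to see what they add for you.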